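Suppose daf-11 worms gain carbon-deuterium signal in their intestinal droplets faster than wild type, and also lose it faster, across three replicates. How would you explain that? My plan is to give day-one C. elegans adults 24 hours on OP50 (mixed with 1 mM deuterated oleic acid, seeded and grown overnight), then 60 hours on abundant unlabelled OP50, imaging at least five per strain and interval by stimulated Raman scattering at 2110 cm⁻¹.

The informative detail is that both gain and loss are faster. Faster gain alone could just mean greater uptake, and faster loss alone could mean shrinking stores. Together they point to faster turnover of intestinal fat in daf-11, with fatty acids entering and leaving droplets more quickly.

Could the oleate supplement itself create that pattern by disturbing the stores? It may enlarge or enrich them somewhat, but oleate is a normal worm fatty acid, both strains receive the same dose through their food, and loss is measured over 60 hours without it. It would have to drive both storage and removal selectively in the mutant, which is unlikely enough that I would keep the turnover interpretation.

Compare the initial slopes during labelling, then fit the chase as a fraction of each strain's starting signal, using the three experiments as your replicates. A shorter half-life means stored fatty acids spend less time in daf-11 droplets, leaving through oxidation or export, including as yolk. Total fat could look unchanged if the two increases balance.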